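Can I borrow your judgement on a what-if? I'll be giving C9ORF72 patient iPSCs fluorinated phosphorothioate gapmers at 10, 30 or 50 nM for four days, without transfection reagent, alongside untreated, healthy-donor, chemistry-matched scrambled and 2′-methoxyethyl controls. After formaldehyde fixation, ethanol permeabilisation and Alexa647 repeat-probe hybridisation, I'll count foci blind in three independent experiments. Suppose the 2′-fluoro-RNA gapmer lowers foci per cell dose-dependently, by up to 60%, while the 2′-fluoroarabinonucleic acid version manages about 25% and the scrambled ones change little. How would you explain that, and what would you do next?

The 2′-fluoro phosphorothioate chemistry catches my eye, because it can bind nuclear proteins and make cells sick. But 10 to 50 nM without transfection is a very mild exposure, you're counting per cell, and the chemistry-matched scrambled controls barely move. Toxicity is therefore an unlikely explanation.

I'd read this as sequence-specific targeting, presumably through RNase H. The 2′-fluoro-RNA wings generally bind RNA more tightly than the arabino version, which could explain 60% versus 25% on a structured target, although uptake may contribute.

Next I'd measure repeat-containing and total C9ORF72 transcripts by RT-qPCR, extend the dose range against the methoxyethyl benchmark, and test the better gapmer in patient-derived motor neurons, including poly(GP) levels.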